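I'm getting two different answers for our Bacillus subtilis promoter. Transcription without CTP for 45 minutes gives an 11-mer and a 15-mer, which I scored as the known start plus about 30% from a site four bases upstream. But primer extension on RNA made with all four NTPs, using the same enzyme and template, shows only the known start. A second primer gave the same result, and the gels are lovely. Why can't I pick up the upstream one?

The upstream start probably doesn't exist. Your 15-mer is more likely readthrough from the known start, because 45 minutes can let trace CTP or misincorporation carry polymerase past the first C to stall before the next.

1. Check the sequence. If the transcript's first two Cs fall at +12 and +16, readthrough predicts exactly your bands.
2. If the starts use different nucleotides, label with the known start's γ-32P NTP, which marks only 5' ends. Skip phosphatase and include an inactive-enzyme control. A labeled 15-mer shows readthrough.
3. Sample at 1, 2, 5, 15 and 45 minutes, adding heparin with the NTPs after open complexes form. Readthrough should make the 15-mer appear late, at the 11-mer's expense.
4. Add 3'-deoxy-CTP. A single start should collapse to one 12-mer, whereas two starts should give 12 and 16.

For future halts, use high-purity NTPs at 10 to 20 µM for about five minutes. Unless these tests support a second start, trust the primer extension and drop the 30%, which is only an upper bound.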